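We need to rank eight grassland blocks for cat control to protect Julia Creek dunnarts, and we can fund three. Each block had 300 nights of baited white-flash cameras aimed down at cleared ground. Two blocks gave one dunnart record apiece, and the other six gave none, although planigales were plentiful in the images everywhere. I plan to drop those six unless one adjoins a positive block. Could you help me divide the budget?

Your six blanks rest on just 300 camera-nights each, with a setup that can record planigales well while missing resident dunnarts. At roughly p = 0.0005 detections per night on occupied land, the chance of any record is 1 − (1 − p)^300, or about 14%. All eight blocks could easily be occupied, so keep them all eligible.

Survey them with box traps, which can detect this species about ten times as often, before allocating money. Other teams' results are mixed, so first check both methods' rates on a block known to be occupied.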